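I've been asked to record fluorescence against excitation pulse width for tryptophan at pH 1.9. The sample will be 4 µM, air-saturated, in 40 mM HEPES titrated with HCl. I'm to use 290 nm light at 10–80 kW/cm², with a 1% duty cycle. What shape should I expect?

Two protonation forms of different brightness will coexist, which makes me pause. If light shifts their proportions about as fast as a dark state fills, the two changes become entangled. For tryptophan in acid alone, that is the likely source of a rise over 0.5–10 µs that hides the triplet.

But the overlap requires sluggish exchange, and my sample contains 40 mM HEPES. The exchange rate should be 0.8 µs⁻¹ plus about 32 µs⁻¹ from the buffer, so the forms settle in roughly 30 ns, well ahead of the triplet.

I therefore expect an ordinary falling curve, with a triplet step around a microsecond that deepens with irradiance, a radical step at 60–100 µs, and a slower dark state. I'll run the sample as specified and fit those three components globally.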